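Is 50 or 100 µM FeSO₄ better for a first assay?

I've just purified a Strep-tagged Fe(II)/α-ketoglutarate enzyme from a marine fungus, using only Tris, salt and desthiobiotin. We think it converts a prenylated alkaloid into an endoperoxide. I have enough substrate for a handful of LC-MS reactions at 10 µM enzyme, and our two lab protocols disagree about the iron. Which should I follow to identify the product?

Start with none. Your chelator-free preparation may have retained enough iron for catalysis, and either dose leaves excess Fe(II) that can rearrange an endoperoxide into something of identical mass. Use 100 µM only in a side-by-side reaction, and be suspicious if it replaces your product with a peak at a different retention time. There is little direct evidence on how often this happens, so let that comparison decide. If nothing turns over unsupplemented, titrate iron up to about 10 µM, choosing the level by the product you get rather than by conversion.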